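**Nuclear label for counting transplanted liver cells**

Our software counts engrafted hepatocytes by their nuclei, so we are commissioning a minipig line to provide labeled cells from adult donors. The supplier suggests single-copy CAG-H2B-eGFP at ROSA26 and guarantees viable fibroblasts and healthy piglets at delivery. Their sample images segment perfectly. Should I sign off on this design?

**Accepted answer:** That guarantee ends too early. High H2B-eGFP expression from CAG can leave piglets outwardly well until axonal degeneration shows at three to five months. Single-copy ROSA26 is of unknown safety here, because the suspected cause is protein dose, which a safe insertion site need not fix.

Ask for heterozygotes with IRES-H2B-eGFP in the ACTB 3′ untranslated region, driven only by the native actin promoter. Nuclei are around half as bright as in strong CAG lines, yet clearly visible, and carriers can become healthy breeding adults. Require gait checks extending well past five months.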